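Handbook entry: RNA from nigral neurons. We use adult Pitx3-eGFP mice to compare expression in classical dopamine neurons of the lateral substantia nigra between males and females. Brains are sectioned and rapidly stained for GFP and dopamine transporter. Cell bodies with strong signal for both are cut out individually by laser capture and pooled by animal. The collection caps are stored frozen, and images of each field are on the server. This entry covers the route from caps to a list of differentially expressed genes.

Process these pools as ordinary low-input bulk RNA-seq samples.

This mouse line causes trouble when adult midbrain is dissociated and everything green is pooled. Pitx3 also marks mostly medial neurons with little transporter, about half of which are not dopaminergic, and dissociation and sorting can leave them heavily over-represented. Here, each cell was chosen in a section for its strong transporter staining. The Dat-low cells were left on the slide, and there was no suspension in which they could become enriched. An extra reporter cross or a recovery correction would add nothing.

1. Match each cap to its animal, images and cell count. Similar cell numbers and section levels keep sampling differences from resembling sex differences.

2. Extract RNA with a low-input kit and DNase treatment, including both sexes in every batch. Balanced batches let you separate handling effects from biology.

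3. Assess RNA fragment size, because staining and capture can degrade RNA. Choose one library method that suits the quality of the whole set.

4. Make one library per mouse, using the same number of amplification cycles. Animals are the independent replicates, and uneven amplification adds noise.

5. Sequence the libraries together, then inspect mapping rate, complexity and glial transcripts. Laser capture takes in a little neighbouring tissue, and the amount should be comparable between groups.

6. Check Xist and Y-linked transcripts against the records, since these reveal swaps between male and female samples.

7. Filter low counts, normalise and fit a count model with batch and sex as terms. Control the false discovery rate, because thousands of genes are being tested.

8. Report the findings for transporter-rich neurons of the lateral substantia nigra, since that is the population you collected.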